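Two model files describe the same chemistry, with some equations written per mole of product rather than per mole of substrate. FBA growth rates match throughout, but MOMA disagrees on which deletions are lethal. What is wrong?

Most likely neither file has wrong chemistry: MOMA itself depends on how reactions are scaled. Multiplying an equation's coefficients by two halves its flux for the same conversion. FBA's optimum is unaffected, provided the bounds are converted too. MOMA, however, minimises the sum of squared flux changes, so that reaction now carries a quarter of its former weight. A different mutant state becomes the closest one, and its growth can fall on the other side of your lethality cutoff. Linear MOMA is also scale dependent.

Two other things can contribute:

- The wild-type references may differ. Equal growth rates don't imply equal fluxes, and the solver can return a different optimum for each file. Running pFBA separately won't ensure agreement, because it depends on scaling too.
- Borderline mutants may be straddling a cutoff near solver tolerance. Compare the actual growth rates, and use the same solver settings and threshold, commonly 1 to 5% of wild type.

To separate these, take a few disputed deletions and work through the following:

- Calculate one wild-type solution and convert it for the second file. Wherever the coefficients are k times larger, divide the flux by k, and check that the bounds follow suit. If the disagreement disappears, the reference was responsible.
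- Otherwise, weight each squared difference in the second file by k squared, or simply rewrite its equations to match the first. The results should now agree within tolerance.
- If they still differ, compare bounds, reversibility and gene rules, since a mismatch can leave the FBA optimum untouched yet affect MOMA.

Neither scaling is biologically privileged, so choosing one only hides the problem. For the real analysis, use Minimization of Metabolites Balance (MiMBl). Split reversible reactions and define each intracellular metabolite's turnover as coefficient times flux, summed over the reactions producing it, so that k cancels. Then minimise the summed absolute turnover changes from wild type under the usual knockout constraints. Check for simultaneous forward and backward flux, which can fake turnover. With one shared reference, both files should give the same minimum distance and the same range of growth at that distance.

Agreement doesn't prove accuracy, so report your reference, try others, flag deletions that switch as uncertain and test them against knockout data where possible. If you only need to know whether a mutant can grow at all, use FBA, since a deletion lethal only under MOMA still has a feasible route to growth.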